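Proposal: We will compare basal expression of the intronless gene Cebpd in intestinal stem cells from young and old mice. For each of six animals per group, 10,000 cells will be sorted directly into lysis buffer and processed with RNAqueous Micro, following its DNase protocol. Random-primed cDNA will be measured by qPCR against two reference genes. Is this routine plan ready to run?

Review: RNA decay after sorting is the customary objection, and immediate lysis answers it. However, one cleanup step is being taken on trust, and the readout cannot recognise its failure. Whatever escapes such a step is counted as the thing being measured. Here, genomic Cebpd would pass for message, inflating low values most and potentially hiding an age difference.

Please run a pilot first. In low-input zebrafish embryo extracts, this kit leaves DNA that even a second digest does not wholly remove, while the RNeasy Plus Micro gDNA Eliminator column alone removes almost all. That ranking is thinly supported and unexplained, so it needs checking in mouse cells.

Begin with the column kit at your real cell number. Test 2 ng of RNA without reverse transcription for Cebpd and a multicopy repeat such as B1, which can reveal DNA that an ordinary gene misses. Include no-template controls. Proceed if only the repeat amplifies weakly. If both appear, add a heat-labile double-strand-specific DNase and retest.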